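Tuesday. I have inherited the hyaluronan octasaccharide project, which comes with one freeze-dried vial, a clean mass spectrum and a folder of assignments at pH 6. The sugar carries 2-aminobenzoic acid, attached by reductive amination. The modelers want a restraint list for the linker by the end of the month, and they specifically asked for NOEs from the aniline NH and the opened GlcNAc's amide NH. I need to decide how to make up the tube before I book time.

I should scan all the way from pH 6 to 10, with 9.4 as my favorite. Going by generic kinetics, I would have stopped at 8 to save the amide, but it seems to be hardier than that, and the aniline NH likely benefits from more base. One compound is thin support, so I will bunch my 1D spectra above 8.5 and let the weaker linker peak choose the NOESY conditions. Before handing anything over, I will check proton and carbon shifts against the folder. If they have moved much, my restraints may apply only in alkali.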